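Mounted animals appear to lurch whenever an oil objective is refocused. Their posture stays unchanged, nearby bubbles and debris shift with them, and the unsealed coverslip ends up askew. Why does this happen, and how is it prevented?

The objective is dragging the loose coverslip through the immersion oil. Oil in that narrow gap transmits force as you focus, pushing or pulling on glass that is floating on the mounting liquid. Bubbles and debris moving with the animals, with no change in posture, show that the mount is shifting, so more anesthetic won't help.

Anchor the coverslip to the slide before adding oil. Use just enough liquid to wet the pad, usually 3 to 5 µl, and wick away any excess. Put a dab of melted VALAP (equal weights of petroleum jelly, lanolin and paraffin) on each corner, then run it along the edges if you need to limit drying. The glass must be dry for it to grip. Leave small gaps for longer live recordings so the animals don't run short of oxygen. Nail polish is fine for fixed specimens once fully dry, but its solvents can harm live ones. A thin, level pad also helps, and tape or bead spacers will support the coverslip if you mount without a pad.

Use one small drop of oil, clip the slide firmly into its holder, and find the animals at low power so that only slow, fine focusing is needed. Keep them near the center, where the objective won't hit the sealant. To check the fix, focus up and down through a piece of debris, which should return to the same position each time.

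If it still shifts, the objective may be pressing on the glass because you are focusing beyond its working distance. Check that you have a single #1.5 coverslip, since two can stick together, and that the animals lie directly against it. If the whole slide moves, reseat it in the holder. For deep specimens, use a lens with a longer working distance, or a dry objective if the resolution is sufficient. Remount any preparation that has already slid noticeably, because the shear can roll or injure the animals.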